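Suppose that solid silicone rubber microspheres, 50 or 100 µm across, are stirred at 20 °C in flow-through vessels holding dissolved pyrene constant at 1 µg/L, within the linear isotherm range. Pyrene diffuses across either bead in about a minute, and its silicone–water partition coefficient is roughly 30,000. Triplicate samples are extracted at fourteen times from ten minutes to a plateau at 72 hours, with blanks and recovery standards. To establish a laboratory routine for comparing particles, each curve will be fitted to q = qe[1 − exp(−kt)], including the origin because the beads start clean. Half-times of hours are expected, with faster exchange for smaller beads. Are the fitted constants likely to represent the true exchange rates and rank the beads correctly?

The answer depends on what limits uptake. If diffusion within the silicone controlled it, a single exponential would be the wrong shape. But that takes about a minute, so on a scale of hours each bead is internally uniform. The high partition coefficient means that each bead must collect the pyrene from 30,000 times its own volume of water, making transport through the surrounding water the slow step. With constant concentration and a linear isotherm, that gives exactly your first-order form.

The timescale can be estimated. For a sphere in still water, k = 3D/(Kr²). Taking an aqueous diffusivity of about 6 × 10⁻⁶ cm²/s gives half-times near two hours for the 50 µm beads and eight for the 100 µm beads, and stirring should shorten both. Your sampling therefore spans the rise and reaches about nine half-times even for the slower beads, enough to separate k from qe.

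Could the origin distort the fit? It would if there were a fast initial uptake, but clean, solid silicone absorbs pyrene throughout its volume and has no pore network to fill. Even an equal volume of adhering water would contribute only one thirty-thousandth of the equilibrium load. Losses to the vessel are replenished by the flow, and your blanks and recovery standards cover contamination and extraction.

Stirring does more than suspend the beads, since it also sets the thickness of the water layer around them. The constants will therefore describe exchange under your mixing conditions, and are not intrinsic to silicone. The expected difference between sizes is roughly three- to fourfold, which should comfortably exceed replicate scatter.

The fitted constants are likely to represent the true exchange rates and rank the smaller beads as faster. Go ahead as planned, using the same stirring to keep both sizes dispersed.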